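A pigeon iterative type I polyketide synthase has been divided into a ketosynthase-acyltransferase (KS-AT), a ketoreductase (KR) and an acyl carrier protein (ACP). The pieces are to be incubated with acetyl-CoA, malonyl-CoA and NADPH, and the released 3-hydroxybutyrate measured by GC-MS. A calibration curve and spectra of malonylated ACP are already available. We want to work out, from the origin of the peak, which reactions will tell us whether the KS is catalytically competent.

The peak requires five successive conditions:

Product = carrier loaded AND KS primed AND productive KS-ACP contact AND condensation AND reduction.

A blank therefore cannot single out condensation. Mass spectrometry verifies loading and priming, and supplying acetoacetyl-ACP tests reduction. Contact remains unmeasured, and excision may have spoiled it in ways that new linkers or conditions cannot repair. It follows that the first experiment should vary the carrier, using naturally free-standing *E. coli* ACP.

Prepare parallel reactions containing 100 µM pigeon or bacterial holo-ACP, 5 µM KS-AT, 5 µM KR, 50 µM of each acyl-CoA and 4 mM NADPH at pH 7.5. Allow three hours at room temperature, then treat with 0.35 M KOH for 20 minutes at 65 °C. Acidify, extract, dry and silylate for GC-MS.

A peak with either carrier, absent with catalytically inactive KS, satisfies all five conditions and demonstrates competence. Since contact involves two partners, failure with both also casts doubt on the KS fragment, so test the intact enzyme next. The contact explanation remains unproven, and the rescue rests on one avian synthase.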